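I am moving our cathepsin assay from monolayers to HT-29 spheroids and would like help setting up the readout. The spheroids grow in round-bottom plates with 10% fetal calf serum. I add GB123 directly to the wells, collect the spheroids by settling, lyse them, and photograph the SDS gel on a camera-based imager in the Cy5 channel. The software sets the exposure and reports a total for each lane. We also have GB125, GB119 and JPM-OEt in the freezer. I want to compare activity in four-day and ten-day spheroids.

Most people would begin by comparing the lane totals, trusting SDS to strip off any probe that has not reacted with a protease. That fails here because GB123 also labels serum albumin, without using its warhead, and the fluorescence stays with albumin through electrophoresis. Spheroids and a camera do not change this. If one set carries over more medium, it could look more active for that reason alone.

1. For each spheroid age, pretreat wells for one hour with 50 µM JPM-OEt or 0.1% DMSO.
2. Give both groups 1 µM GB123, its inactive amide analog GB125, or quenched GB119 for four hours, and include wells with vehicle alone. These are starting conditions that may need adjusting for spheroids.
3. Wash all samples identically, load equal protein, and image the entire gel. Set the exposure by hand, since a bright upper band can govern the automatic setting and leave the cathepsins dim.
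4. Expect a strong band near 66 kDa with both GB123 and GB125, with or without inhibitor. It does not by itself mean that the stocks were mixed up. GB119 should give only a weak band there, and vehicle alone should be essentially blank.
5. Look for cathepsins B and L at roughly 24–35 kDa. Count a band only if JPM-OEt suppresses it and GB125 leaves it unlabeled. If GB125 labels that region, investigate before going further.
6. Measure each accepted band separately, subtract local background, and divide the ten-day value by the four-day value. This step matters most, because it keeps albumin out of your answer.

If the upper band still interferes, consider GB119, bearing in mind that it reports mainly cathepsin L and may miss B. The evidence for albumin labeling is qualitative and limited to this probe family, so check its strength in your own samples. Running probe incubated in cell-free complete medium is a reasonable way to test whether the band comes from serum.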